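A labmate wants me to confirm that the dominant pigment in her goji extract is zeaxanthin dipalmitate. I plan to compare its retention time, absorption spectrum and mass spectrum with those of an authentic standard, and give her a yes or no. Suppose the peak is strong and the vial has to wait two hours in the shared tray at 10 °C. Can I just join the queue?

This ester's peak area in goji extracts depends on how the vial waits: the mass spectrometric signal slips by a tenth or so hourly at 10 °C, though it is stable at 20 °C. If she wanted a concentration, I would use 20 °C.

She only wants an identity. After two hours a strong peak will still provide ample signal, and my conclusion rests on where it elutes and what its spectra show. I will join the chilled queue, inject the extract and the standard, and compare them as usual.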